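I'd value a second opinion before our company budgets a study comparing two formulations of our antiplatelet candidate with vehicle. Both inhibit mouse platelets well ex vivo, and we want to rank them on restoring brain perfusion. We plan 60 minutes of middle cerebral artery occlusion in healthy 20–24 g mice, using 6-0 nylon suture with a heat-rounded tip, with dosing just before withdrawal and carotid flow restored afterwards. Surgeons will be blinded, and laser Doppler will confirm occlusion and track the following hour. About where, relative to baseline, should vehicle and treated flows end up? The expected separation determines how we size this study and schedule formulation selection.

What would make the groups separate? Platelets would have to limit flow in the tissue under the probe during that first hour. Good inhibition ex vivo tells me the drug works on platelets. It doesn't tell me they are the bottleneck.

What blocks the artery here? It is a piece of nylon, and you remove it in every group. You also restore carotid flow, so recovery doesn't depend on supply across the circle of Willis. The mice are small and healthy, with no vascular disease to promote thrombosis. I therefore expect substantial recovery with vehicle alone.

Could the heat-rounded tip change that? It can scrape endothelium and provoke clots, but I wouldn't count on that happening consistently. It can also perforate the artery. That gives low flow from bleeding, which an antiplatelet could worsen.

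What about capillary plugging and delayed hypoperfusion? Both are real, and they are my main reason for doubt. But they also involve constriction, swelling and leukocytes, and platelet effects can build over hours. Laser Doppler gives a relative signal from one small patch of cortex. A useful microvascular benefit could barely register. Blinding prevents bias but cannot widen that gap.

So where do I put the flows? My rough expectation is 70 to 100 percent of baseline for vehicle, perhaps sagging later in the hour. I put both treated groups in the same range, probably within ten points of vehicle. The formulations should differ from each other by even less. I am fairly confident about the poor separation and less sure of the absolute level.

I would not size the study or schedule selection around an assumed Doppler gain. First run a small pilot of vehicle against one formulation with this exact surgery. Unless it shows a sustained deficit that treatment relieves, rank the formulations in a model where a platelet-rich thrombus causes the occlusion.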